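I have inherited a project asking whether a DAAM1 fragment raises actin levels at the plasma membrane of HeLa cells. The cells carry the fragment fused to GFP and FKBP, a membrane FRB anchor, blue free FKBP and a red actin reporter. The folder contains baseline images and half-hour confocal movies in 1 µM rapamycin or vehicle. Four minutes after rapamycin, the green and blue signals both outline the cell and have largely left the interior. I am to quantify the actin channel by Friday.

Before I interpret actin, I need to know that the fragment got to the membrane. That can fail when actin retains a protein, as seems to happen with full-length DAAM1. The sign would be free FKBP moving while the fusion stayed inside. I would then need to release it with a short latrunculin A pulse in rapamycin, and wash out only the latrunculin.

Here, though, green moves along with blue within four minutes. The fragment is plainly free to reach the anchor, and rapamycin alone has done its job. Depolymerizing actin would only disturb what I want to measure, so I will use the movies as they are.

I will treat the outermost 1 µm of each cell as membrane and divide its mean intensity by the cytoplasmic mean, frame by frame, for the fragment and for actin. I will compare those curves with baseline and vehicle. I will also plot the two regions individually, because a dimming interior can lift the ratio. A real edge gain would support promotion of assembly, without proving that the fragment itself polymerizes actin.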